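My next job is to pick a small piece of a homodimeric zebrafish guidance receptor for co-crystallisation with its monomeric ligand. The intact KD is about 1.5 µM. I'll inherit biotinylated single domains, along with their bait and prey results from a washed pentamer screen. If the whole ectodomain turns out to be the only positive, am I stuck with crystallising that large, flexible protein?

I should immobilise the negative domains for surface plasmon resonance before choosing a construct. Blank wells in both directions can conceal a domain of a homodimeric receptor that binds on a chip with roughly the parent's affinity. Going by the screen could make me pass over just the compact piece I need.

I'll capture the domains and ectodomain at matching molar levels, flow freshly gel-filtered ligand over them at 0.15 to 15 µM, and fit the reference-corrected plateaus. The smallest construct that keeps near-intact affinity goes into crystallisation trials.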